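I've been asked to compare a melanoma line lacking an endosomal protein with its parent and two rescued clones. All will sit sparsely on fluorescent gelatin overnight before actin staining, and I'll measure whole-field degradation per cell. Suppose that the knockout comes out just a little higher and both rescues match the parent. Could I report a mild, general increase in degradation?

Off-target editing is the obvious worry, but the two rescues would answer that.

What bothers me is inferring "general" from a sum, because an unresponsive portion waters down a responsive one. Gene editing of plasmid looks feeble in whole zebrafish embryos, probably because unedited cytoplasmic copies are counted with nuclear ones. My under-cell spots could be that background, making a steep rise elsewhere seem mild and uniform.

Distant degradation can indeed change much more than local, probably through protease exported in vesicles. I'll split the spots with an actin mask, expressing underlying ones per degrading cell and distant ones per cell-free area, across three density-matched experiments. I'll also track the lines on this very gelatin to test whether the knockout just covers more ground. I can write "general" only if both compartments rise in similar proportion.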